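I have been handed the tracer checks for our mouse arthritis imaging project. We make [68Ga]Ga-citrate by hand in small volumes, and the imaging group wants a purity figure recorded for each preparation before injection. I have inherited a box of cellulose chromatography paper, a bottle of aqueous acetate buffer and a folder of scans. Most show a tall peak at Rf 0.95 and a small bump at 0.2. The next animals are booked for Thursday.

A quick integration could credit unlabelled gallium to the product. With this paper and buffer, free gallium can run in two places, at the bump and underneath the tall peak. If half of it moved forward, a preparation that was 88% pure would read 94%. I do not know the real share, so I cannot correct the old scans.

What I need most is a different strip. On iTLC-SG, acetate should hold free gallium around Rf 0.1 while taking the citrate to about 0.9. I will make fresh buffer from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.

Not every lab sees the same behaviour, so I should test it before Thursday. I will run plain generator eluate and product separately on both supports. To trust iTLC-SG, I need the eluate to give just one peak near the start, with the product zone empty. Failing that, I will try iTLC-SG in methanol/acetic acid (9:1) and check again.

For every sample and control, I will apply about 2 µL and let the solvent climb 8 cm. My dividing line goes on the flat stretch between the control peaks, near 0.5. Once I have corrected for background and decay, percentage purity is 100 times the product counts divided by all counts on the strip. I want more than 95%.

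I also need to know about colloid. A second iTLC-SG strip in acid-citrate-dextrose solution A sends free gallium and product to the front together, so the percentage of total counts left at the origin is colloid. That strip tells me nothing about free gallium. Nor should I subtract its result, since the acetate origin should include colloid already.

Finally, if I spike a preparation to test recovery near the limit, spare citrate may capture the spike. A shortfall would not necessarily condemn the strips.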